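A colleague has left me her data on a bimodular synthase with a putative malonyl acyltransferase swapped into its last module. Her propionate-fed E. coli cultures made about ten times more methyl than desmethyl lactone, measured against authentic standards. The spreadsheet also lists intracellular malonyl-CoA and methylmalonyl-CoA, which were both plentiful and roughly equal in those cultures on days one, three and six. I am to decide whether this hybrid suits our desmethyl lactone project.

Most people would start by reading the product ratio as the module's preference, and I am inclined to do the same. That reading assumes the two extender units were similarly available.

The assumption often fails in propionate-fed E. coli, where methylmalonyl-CoA builds up and malonyl-CoA runs low after growth stops. Under those conditions, I would add MatC and MatB and feed malonate before giving a verdict. But she measured both pools in the producing cultures, and they were about equal through to harvest. There is no shortage to correct, so I can use her products as they stand.

Selectivity is approximately the desmethyl/methyl ratio divided by the malonyl-CoA/methylmalonyl-CoA ratio. Here that is 0.1 divided by 1, meaning the module favours the methyl product about tenfold. This describes the whole module, so it does not tell me whether the acyltransferase or a later step is responsible.

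I will report both titres with the host, feed and pool measurements, mark this hybrid as a poor choice, and recommend trying another donor domain or different boundaries.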